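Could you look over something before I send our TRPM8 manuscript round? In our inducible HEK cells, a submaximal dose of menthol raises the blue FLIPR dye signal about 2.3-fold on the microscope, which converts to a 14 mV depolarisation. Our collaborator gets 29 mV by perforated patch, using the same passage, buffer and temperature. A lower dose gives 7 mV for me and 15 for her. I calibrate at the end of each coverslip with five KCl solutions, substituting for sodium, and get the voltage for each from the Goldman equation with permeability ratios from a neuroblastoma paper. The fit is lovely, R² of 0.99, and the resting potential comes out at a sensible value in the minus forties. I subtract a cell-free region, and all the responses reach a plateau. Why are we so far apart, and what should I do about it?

Your calibration is the likely culprit, and I'd trust the patch values. Both doses are out by almost the same factor, about 2.1, which points to a wrongly scaled voltage axis. Neuroblastoma permeability ratios needn't apply to HEK cells, and if yours are more potassium selective, each KCl step moves the voltage further than you calculated. R² can't reveal that error, and the sensible resting potential comes from the same assumptions.

Your signal also looks too large for 14 mV. At room temperature, ΔV = (25.4 mV/|z|) × ln(F/F₀), where the dye's apparent charge, |z|, is roughly 0.6 to 0.7. Your numbers imply 1.5, whereas 0.7 gives about 30 mV.

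Before circulating it, I'd do the following:

- Refit your existing data as ln(F/F₀) against ln[K⁺], using only steps above 10 mM and allowing an intercept. The slope is |z| if potassium dominates, which isn't guaranteed in HEK cells. Well below 0.6, it may overestimate your responses and needs checking electrically.
- Ask your collaborator to record the voltage in your five KCl solutions, using five or six induced cells and correcting for junction potentials. Check the refit against those values, keeping her menthol data as an independent check.
- If a gap remains, apply menthol to uninduced cells to look for a direct dye effect, and have her patch with dye present in case it alters the response.
- Compare KCl steps before and after menthol, since lingering TRPM8 activity would distort the calibration.

If more patching isn't possible, report F/F₀ alongside her recordings, adding your millivolts as estimates if the refit is linear with a sensible slope. Your evidence for a dose-dependent depolarisation stands either way.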